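Whenever you fold differently behaving things into one number, a big effect in one of them can come out looking small.

Think of someone learning to steer a cursor. At first they make large errors in one direction while discovering how the controls work. Later they make small corrections around the target. Fit one correction rate to the session, and the early stretch pulls it below the later rate.

Or think of adults choosing squares after watching someone hunt for prizes. Once the demonstration is hidden, a few repeat it exactly, empty squares and all. Nobody knows why. Average everyone, and this striking change in a few passes for slight forgetfulness in all. The psychology differs, but both mistakes come from pooling.

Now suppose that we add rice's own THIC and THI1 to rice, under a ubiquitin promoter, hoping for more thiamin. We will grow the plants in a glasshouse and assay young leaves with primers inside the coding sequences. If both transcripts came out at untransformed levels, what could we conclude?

Only that the sums were unchanged. Our primers lump resident and added copies together, just as those analyses lumped early with late and copiers with everyone else. Should the resident copies quieten, we would underrate the added ones and wrongly announce silencing.

Does rice do that? We have to check. Our reason for suspicion is Arabidopsis, where plants with both transgenes can show normal totals and over tenfold more free thiamin. Native expression apparently drops, even for THI1, which has no riboswitch to explain it.

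So target a transcribed region found only in each construct, and make sure untransformed rice gives no signal. Assay a native-only untranslated region too, which should decline if compensation is occurring. Then measure free thiamin and each phosphate separately in those leaves, and judge the lines by their transgene signals and vitamers.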